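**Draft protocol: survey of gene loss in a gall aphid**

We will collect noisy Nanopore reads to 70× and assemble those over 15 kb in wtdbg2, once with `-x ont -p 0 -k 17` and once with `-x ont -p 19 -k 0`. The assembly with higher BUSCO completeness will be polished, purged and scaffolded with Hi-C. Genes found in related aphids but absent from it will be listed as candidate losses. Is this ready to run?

**Comments**

The selection step treats two differently produced results as better and worse copies of each other. Yet changing how a program searches can change what it overlooks, and two inventories of similar length can list different items.

Your first command seeds on ordinary k-mers and your second on homopolymer-compressed ones. Probably because they find different overlaps, each can assemble genes and junctions that the other misses. Any gene confined to the rejected run would be listed as an evolutionary loss, inflating your count. A merged assembly can exceed both in completeness and contiguity, so amend the protocol first:

1. Run BUSCO with identical settings on both drafts, and compare the identifiers of the complete genes.
2. Align the drafts and look for contigs that cross the other's breaks. Drop the weaker only if it offers neither genes nor joins.
3. Otherwise run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other's N50.
4. Before polishing, compare all three. Accept the merge if completeness and contiguity both rise while size and duplication stay reasonable.
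5. Not every gene will transfer, so search both original drafts before listing any as lost.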